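Was your target missing from the sample, or only from the part you collected? In molting crabs, a hormone storage organ becomes so delicate that its richest regions are easily lost at dissection. The store then looks spent, while a control peptide spread throughout the organ barely changes.

Mouse gut cultured overnight sheds its villi, sometimes taking the entire measurable gene response into the medium. Reference genes in the remaining wall still look normal. In each case, the loss is selective and escapes a control that doesn't share it.

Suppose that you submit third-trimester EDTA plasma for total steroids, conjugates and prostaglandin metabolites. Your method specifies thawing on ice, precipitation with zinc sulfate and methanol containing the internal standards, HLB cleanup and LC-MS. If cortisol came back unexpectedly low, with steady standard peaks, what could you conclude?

Your pellet is the counterpart of the lost tissue, and probably retains protein-bound cortisol. Standards arriving with the precipitant have little chance to bind, so they may reassure as falsely as those controls. You could not yet claim a deficiency.

We recommend proteinase K before precipitation, because it improves recovery, while phosphoric acid can reduce it. Equilibrate the standards with the plasma, then digest for 15 minutes at 37 °C using 0.4 mg/mL enzyme and 5 mM calcium chloride. Precipitate, and load the supernatant onto HLB at 25% methanol. Run undigested aliquots alongside and compare raw native peak areas, which should rise with digestion if trapping is responsible.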